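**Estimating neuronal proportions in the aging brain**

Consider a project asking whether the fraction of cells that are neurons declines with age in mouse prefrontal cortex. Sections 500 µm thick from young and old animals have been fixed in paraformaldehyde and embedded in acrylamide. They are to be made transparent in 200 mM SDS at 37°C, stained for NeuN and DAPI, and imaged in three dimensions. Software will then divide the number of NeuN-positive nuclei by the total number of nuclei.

Set the clearing time from NeuN's depth profile before counting anything. Under these conditions, labeling is generally best at one to two days, with NeuN favoring two. By three it extends less deeply, probably through epitope damage. DAPI can remain normal, so waiting for transparency may remove deep neurons from the numerator while leaving them in the denominator. The result resembles neuron loss.

Because this window has not held in every laboratory, verify it locally. Treat spare sections from three animals of each age for one, two or three days. Limit antibody incubation to 18–24 hours, and record entire stacks at constant settings. After segmentation, compute each plane's corrected signal as mean intensity within the mask minus mean intensity beyond it. Prefer the treatment with the greatest half-maximum depth among those that remain bright, as depleted epitopes can give an illusion of penetration.

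Process the cohort accordingly, allowing three days for staining. Compare neuronal fractions only after confirming NeuN labeling at the center of both young and old sections.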